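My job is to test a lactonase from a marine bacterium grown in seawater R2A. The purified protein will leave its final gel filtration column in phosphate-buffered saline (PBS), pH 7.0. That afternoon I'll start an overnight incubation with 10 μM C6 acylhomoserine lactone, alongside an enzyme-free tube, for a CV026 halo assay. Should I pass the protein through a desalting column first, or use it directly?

Decay during storage would be the usual worry, but the protein will be only hours old.

I'm also reading a missing signal as activity, which misleads whenever the surrounding liquid can remove that signal unaided. Seawater R2A can do so: for unknown reasons it can abolish CV026's purple halo without cells, which is why isolates grown in it should be pelleted and assayed in PBS.

For that to happen, though, the medium has to be in the tube. Purification will have left it behind, and my protein will already be in neutral PBS. Another column would only cost material. I'll use the fraction directly and compare its halo with the enzyme-free tube's, as planned.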